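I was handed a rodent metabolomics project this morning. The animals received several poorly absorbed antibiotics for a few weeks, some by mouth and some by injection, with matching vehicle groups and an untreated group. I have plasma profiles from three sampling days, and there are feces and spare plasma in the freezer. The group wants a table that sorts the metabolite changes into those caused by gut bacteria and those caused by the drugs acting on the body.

Most people would start by labeling anything shared between routes as systemic. That requires injection to leave the bacteria alone, and I can't assume it does. Poor absorption describes movement out of the gut and doesn't exclude movement into it. Even renally cleared vancomycin, injected intraperitoneally for weeks, can lower secondary bile acids in rats. Bile is a possible path, though an unconfirmed one.

So my first job is to send feces from every dosed arm for drug levels and community profiling. Meanwhile, I'll take log10(value / same-day untreated median), fit fixed treatment and day effects with a random animal effect, and contrast each arm with its own vehicle. Then I'll run Ward clustering on the t-values of responsive metabolites. An injected arm that lands among the oral ones, with several secondary bile acids repeatedly down, cannot be my baseline.

Hippuric acid won't settle this. I expect it to fall either way, and it also reflects host glycine conjugation and kidney function, so I need renal injury markers. Higher taurine-conjugated primary bile acids would point more selectively to gut exposure, but flat values wouldn't reassure me.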